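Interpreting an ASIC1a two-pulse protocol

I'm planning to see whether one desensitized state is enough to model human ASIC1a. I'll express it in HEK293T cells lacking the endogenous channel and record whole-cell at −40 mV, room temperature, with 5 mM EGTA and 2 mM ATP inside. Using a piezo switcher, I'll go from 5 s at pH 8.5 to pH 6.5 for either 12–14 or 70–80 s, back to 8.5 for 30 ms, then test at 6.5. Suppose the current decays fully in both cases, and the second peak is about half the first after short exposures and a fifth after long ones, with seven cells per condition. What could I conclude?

A model with one desensitized state makes a firm prediction here. Once the current has fully decayed, the channels occupy that same state however long you wait, so 30 ms at pH 8.5 should recover the same fraction. A half versus a fifth contradicts that.

The main alternative is rundown, since ASIC1a responses do decline with repeated activation. To explain your result, it would have to remove about 60% of the otherwise available channels during one extra minute. Both conditions involve one conditioning activation and essentially the same open-channel charge, and each is normalised to its own first peak, so loss tied to opening should be similar. Ordinary time-dependent rundown that fast is unlikely in a stable recording with ATP and EGTA. Loss caused specifically by staying in acid would itself be an additional nonconducting state.

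Solution exchange matters over 30 ms, but a piezo switch is normally much faster and is identical in both conditions, so it should not create this dependence on duration.

You could conclude that one desensitized state is insufficient: prolonged acid exposure moves channels, over tens of seconds, into at least one further state from which they recover less readily. These two measurements do not establish how many states there are, whether they lie in series or in parallel, or whether recovery is complete. Varying the interval at pH 8.5 from milliseconds to a minute or more would supply the recovery rates and reveal any irreversible fraction.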